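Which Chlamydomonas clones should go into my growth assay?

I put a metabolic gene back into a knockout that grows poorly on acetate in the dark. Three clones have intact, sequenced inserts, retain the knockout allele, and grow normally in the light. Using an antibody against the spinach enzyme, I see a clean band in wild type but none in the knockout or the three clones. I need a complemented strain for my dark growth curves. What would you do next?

Your antibody was raised against the spinach protein, and you have only shown that it detects the algal version at wild-type abundance. It could easily miss a small fraction of that amount. Many metabolic enzymes are present in excess of what growth requires, so a clone with an empty lane may grow about as well as wild type.

Keep all three, since their genotypes and general health are sound. Grow them in the dark beside wild type and the knockout, from similar starting densities, in at least three independent experiments. Divide each density by its starting value. At a time you fixed in advance, calculate (clone − knockout)/(wild type − knockout). Zero is no rescue and one is full rescue. Report every clone with its variation between experiments, and accept those that consistently approach one.

Separately, blot serial dilutions of wild-type extract to learn where the band disappears, and report your clones as below that limit. I can't promise rescue without knowing how much enzyme is needed, but the curves will tell you.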